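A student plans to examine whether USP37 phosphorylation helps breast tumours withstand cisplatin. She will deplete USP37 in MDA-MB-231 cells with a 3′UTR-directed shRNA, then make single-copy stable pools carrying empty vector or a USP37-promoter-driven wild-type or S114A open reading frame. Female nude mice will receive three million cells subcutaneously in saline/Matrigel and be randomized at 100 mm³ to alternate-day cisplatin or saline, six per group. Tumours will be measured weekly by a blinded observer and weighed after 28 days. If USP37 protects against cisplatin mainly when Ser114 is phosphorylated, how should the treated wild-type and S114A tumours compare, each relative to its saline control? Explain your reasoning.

I'll start with where the USP37 in each tumour comes from. The shRNA destroys the native message through its 3′UTR, while the introduced open reading frames lack that site and escape. Some native protein will remain, but similarly in every pool, so with good knockdown it should only narrow the contrast. Wild-type protein can then be phosphorylated at position 114, whereas alanine cannot.

Could the constructs make so much or so little protein that dosage decides the outcome? Severalfold excess might let a weak mutant protect, and severe underexpression might prevent wild-type rescue. However, single copies driven by the USP37 promoter make those extremes unlikely, and pooling averages out integration sites. Any effect of losing the 3′UTR is shared by both constructs. A blot beside parental cells would confirm the levels, but I don't expect dosage to change the answer.

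Next I follow the cells into the final weight. Cisplatin damages their DNA, and those that cope poorly arrest or die, leaving fewer descendants. The balance also weighs stroma, dead tissue and any remaining Matrigel. These would have to dominate the mass to hide a substantial response, which is unlikely after four weeks of further growth. If S114A slows growth by itself, comparison with its own saline group accounts for that baseline difference.

If the hypothesis holds, I therefore expect cisplatin to inhibit S114A tumours proportionally more. Treated wild-type tumours should retain a larger fraction of their saline controls' volume and weight, though they may still respond. S114A tumours should have a lower treated-to-saline ratio, close to that of empty vector, or slightly above it if some protection is independent of Ser114. That difference between ratios is the result that would support her model.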